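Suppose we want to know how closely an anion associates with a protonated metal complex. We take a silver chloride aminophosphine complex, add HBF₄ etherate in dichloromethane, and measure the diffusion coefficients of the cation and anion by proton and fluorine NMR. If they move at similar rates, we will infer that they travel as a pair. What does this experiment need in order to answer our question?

It needs a cation that still contains silver. A metal-free phosphonium ion would also give you a perfectly respectable diffusion coefficient.

We know of a bulky aminophosphine silver chloride complex that triflic acid breaks apart in cold dichloromethane by protonating phosphorus. Give it cold HCl, and the proton goes to nitrogen while silver stays put. Chloride probably helps by binding silver, although HCl might just be gentler. So we cannot predict what HBF₄ will do.

Begin with 10 mg in CD₂Cl₂ at −70 °C and 1 equiv of 4 M HCl in dioxane. Observe protons and phosphorus from there to −50 °C, and no warmer. Decouple protons for the phosphorus spectrum, because P–H coupling also makes doublets. You want N–H and a new signal split by silver. A phosphorus singlet with a proton doublet around 500 Hz tells you the metal has departed.

The HCl sample is only a reference, so repeat the test with HBF₄ in another tube. We will measure diffusion, still cold, only if that second tube passes.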